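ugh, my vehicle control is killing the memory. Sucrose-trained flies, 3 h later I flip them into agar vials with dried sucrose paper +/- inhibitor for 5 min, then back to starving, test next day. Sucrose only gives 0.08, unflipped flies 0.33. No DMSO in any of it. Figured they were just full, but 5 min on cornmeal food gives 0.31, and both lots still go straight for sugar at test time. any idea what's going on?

It looks as though you have run into reward devaluation. Meeting the training sugar again in an agar housing vial with no odour can reduce learned approach, so your vehicle is itself a treatment. Cornmeal leaving memory at 0.31 argues against both handling and fullness, as does their appetite at test. The memory could be suppressed rather than erased.

To check, split one trained cohort into unflipped, water-treated dried paper, sucrose paper and cornmeal groups, using identical agar vials for both papers. Start with 8 to 12 reciprocal replicates each. If only sucrose lowers the score, it is the sugar exposure. If blank paper does too, replace the papers and vials and store them away from your odours.

For the inhibitor experiment, I would deliver the drug in cornmeal food for 5 minutes, since you already know that spares memory. Mix it in once the food has cooled, and use blue dye to compare intake with and without drug, as the dose may differ from paper. If uptake is poor, try it in plain agar over a longer period. If you need sucrose paper, give it in the T-maze training tubes without odour, where sucrose tends to leave memory intact. Why the container matters is unclear, so first check sucrose against blank paper on your rig. Dosing before training is another fallback, but needs an immediate memory test to exclude effects on learning.

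Keep the data you have, though. A baseline of 0.08 leaves no room to see impairment, but if the inhibitor group stays near 0.33 and eats normally, the drug may be blocking devaluation.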